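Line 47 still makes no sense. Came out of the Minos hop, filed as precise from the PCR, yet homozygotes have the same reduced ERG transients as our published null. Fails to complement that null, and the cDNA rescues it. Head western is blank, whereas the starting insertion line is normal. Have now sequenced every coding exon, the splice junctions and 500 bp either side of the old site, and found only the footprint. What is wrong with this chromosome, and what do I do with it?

Line 47 almost certainly carries a real null or near-null allele, with the lesion somewhere you haven't sequenced. A Minos line can excise completely yet carry damage kilobases away, and even a tiny intronic deletion might silence the gene by removing a regulatory element. The element may also have reinserted into the promoter, an untranslated region or an intron, and either stayed or left again and took flanking DNA with it. Next would be an unrelated transposon insertion, or an inversion with a breakpoint in an intron. All of these can leave every exon amplifying normally.

Sequence the whole locus, including introns, in 47, the starting line and a normal precise excision, so that you can discount strain polymorphisms. I'd use long-read whole-genome sequencing of homozygotes at about 30-fold coverage, looking for both structural changes and small indels, and confirm the latter by Sanger. Extract the DNA gently, without vortexing. The cheaper alternative is overlapping 5 to 8 kb PCRs across the gene and its upstream region. Follow up any that fail or shift, but sequence them all, since a gel hides small deletions. A PCR with internal Minos primers will quickly reveal any remaining element, which inverse PCR can then locate.

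If you find only a small noncoding change, check its conservation across Drosophila species. Strong conservation suggests a regulatory role, but proof requires recreating or repairing the change.

Meanwhile, run RT-PCR on head RNA along the transcript. No message suggests promoter or enhancer damage, or decay, while one that stops partway or changes size points you to the affected intron.

Keep the stock even if its sequence looks harmless, and relabel it as an allele with an unmapped lesion. Use another sequenced excision with a normal ERG and western as your control, and check whether any earlier experiments relied on 47 as the revertant.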